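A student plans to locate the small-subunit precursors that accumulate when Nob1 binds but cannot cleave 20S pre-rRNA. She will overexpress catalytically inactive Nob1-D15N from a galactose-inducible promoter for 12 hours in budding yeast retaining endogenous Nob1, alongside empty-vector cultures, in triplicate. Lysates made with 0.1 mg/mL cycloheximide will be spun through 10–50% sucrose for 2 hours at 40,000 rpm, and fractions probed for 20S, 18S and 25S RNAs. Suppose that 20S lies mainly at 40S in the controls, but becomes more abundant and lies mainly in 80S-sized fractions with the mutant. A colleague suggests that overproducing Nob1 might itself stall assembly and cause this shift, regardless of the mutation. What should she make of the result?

Sucrose gradients were worked out on mature ribosomes, where position is a good guide to identity. Precursors share the sedimentation behaviour but not necessarily the function, so I need to ask what 20S at 80S means. The early 90S particle sediments nearby, but mainly holds longer precursors, which a Northern blot distinguishes from 20S. Late pre-40S particles, however, can join 60S subunits to form 80S-like complexes before Nob1 cuts. Blocking cleavage should make them accumulate there, without implying that they translate. Cycloheximide is present in both sets of lysates and cannot readily explain the difference.

Could Nob1 abundance alone do this? The empty vector does not formally separate dose from mutation. But surplus protein would have to stall enough particles both to raise 20S and to move most of it into heavier fractions. Nob1 is already a normal resident of these particles, with a defined binding site. Extra active enzyme should fill that site with something that still cuts, and its mass could not turn a 40S particle into an 80S one. It would have to sequester a partner such as Pno1 severely, and that would more likely disturb earlier assembly than trap this late intermediate. By contrast, excess D15N competes with endogenous Nob1 and fills the site with something that cannot cut, which directly predicts the accumulation. I therefore think the colleague's explanation is unlikely.

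She should read the result as a dominant-negative cleavage block, with uncleaved precursors accumulating mainly in 80S-sized particles, most likely pre-40S joined to 60S. The 25S signal is consistent with that, although ordinary monosomes also contribute to it. Overexpressing wild-type Nob1 to a similar level would answer the colleague directly, and I expect it to resemble the empty vector, with 20S mainly at 40S.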